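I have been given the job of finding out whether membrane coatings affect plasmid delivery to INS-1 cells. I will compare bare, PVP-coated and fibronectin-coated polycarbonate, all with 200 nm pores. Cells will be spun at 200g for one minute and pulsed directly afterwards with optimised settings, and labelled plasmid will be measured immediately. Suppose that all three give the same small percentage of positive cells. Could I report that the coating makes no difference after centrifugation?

Most people would worry that transfected cells might die before being counted, but measuring immediately leaves no time for losses in culture to hide a difference.

My concern is that every condition gives the cells only moments to form the contact on which transfer depends. Materials that differ greatly over hours can be equally poor at catching hold of a cell that has just arrived. If each leaves a gap, as probably happens without rapid adhesion, they will all give the same answer, and shared failure will look like indifference to the material.

My three membranes could be exactly such a set. I would be tempted to say that the centrifuge seals cells equally well on anything, when it may have sealed them on none. I would also take a low efficiency for the limit of the technique.

I could report only that these three perform similarly. Surface chemistry does matter for INS-1 cells pulsed just after spinning. Bare and PVP-coated polycarbonate deliver very little, as does fibronectin on thinner evidence, while alumina delivers dramatically more, probably because cells adhere and seal early. I will add a fourth membrane as a positive control, with about 12 nm of alumina applied by atomic layer deposition at 90 °C. It will get the same spin, delay and pulses, and should stand well above the other three.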